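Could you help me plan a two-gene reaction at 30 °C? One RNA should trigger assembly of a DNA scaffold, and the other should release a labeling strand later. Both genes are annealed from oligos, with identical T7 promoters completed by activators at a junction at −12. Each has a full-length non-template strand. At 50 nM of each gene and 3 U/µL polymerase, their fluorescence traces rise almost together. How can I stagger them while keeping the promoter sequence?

Rebuild only the labeling gene so that its nick lies in the non-template strand. Both genes currently have template nicks, which allow nearly intact transcription rates. Moving the −12 nick across should roughly double that gene's response time, whereas lowering the polymerase would slow the scaffold too.

Give the labeling gene a continuous template strand that includes an upstream docking arm. Start its non-template strand at −12, and use an activator that pairs with the arm and provides the missing non-template promoter bases. Keep the two docking arms distinct, and add each activator at least equimolar to its gene.

If you need a wider gap, add an inhibitor oligo that captures the labeling RNA first. Assuming steady transcription and fast one-to-one binding, half-response time is approximately lag + (free inhibitor + half the target concentration) / RNA production rate.

Treat the doubling as a planning figure, since support for it is indirect. Record onset and half-response for the old and new genes with one enzyme batch, including intact and activator-free controls, and then confirm the order in the shared tube.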